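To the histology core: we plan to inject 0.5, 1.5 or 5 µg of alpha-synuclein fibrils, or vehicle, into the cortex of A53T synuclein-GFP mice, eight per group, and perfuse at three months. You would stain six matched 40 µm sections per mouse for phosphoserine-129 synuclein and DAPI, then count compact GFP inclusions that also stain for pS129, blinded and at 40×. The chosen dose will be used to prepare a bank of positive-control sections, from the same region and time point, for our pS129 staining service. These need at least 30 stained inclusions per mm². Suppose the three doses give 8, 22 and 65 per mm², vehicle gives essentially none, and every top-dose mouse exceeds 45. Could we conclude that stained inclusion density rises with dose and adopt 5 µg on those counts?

We should first ask whether we are counting the injected material. Recombinant fibrils carry no GFP and are normally unphosphorylated, so a compact object with both signals points to the mouse's own protein. The transgene could produce inclusions unaided, but the vehicle group shows essentially none. Could GFP be leaking into the antibody channel? Standard filters and a well-separated fluorophore make that unlikely, and nothing here suggests otherwise.

Requiring both labels may miss inclusions without GFP, and antibody may penetrate a 40 µm section incompletely. Both would lower our count, which works in our favour when the requirement is a minimum number of stained objects. Crowding should not matter either, since 65 per mm² corresponds to a spacing of roughly 120 µm, far larger than a typical inclusion. The top dose might kill some inclusion-bearing neurons, but we are counting what remains at the same time point and in the same region as the bank.

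The density roughly triples at each dose step. Tissue shrinkage would have to remove about two thirds of the area to mimic one such step, which would be obvious. With blinded counts and eight mice per group, the trend is convincing.

For the bank, 22 per mm² falls short of 30, while 65 is more than twice the requirement. Even the poorest top-dose mouse could lose a third of its count and still pass. Those figures do average over sections, however, and density may fall with distance from the injection, so the margin applies to the levels we sampled.

Yes, we can conclude with high confidence that stained inclusion density rises over this dose range, and adopt 5 µg. We should cut the bank from within the span where the counted sections individually clear 30 per mm².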